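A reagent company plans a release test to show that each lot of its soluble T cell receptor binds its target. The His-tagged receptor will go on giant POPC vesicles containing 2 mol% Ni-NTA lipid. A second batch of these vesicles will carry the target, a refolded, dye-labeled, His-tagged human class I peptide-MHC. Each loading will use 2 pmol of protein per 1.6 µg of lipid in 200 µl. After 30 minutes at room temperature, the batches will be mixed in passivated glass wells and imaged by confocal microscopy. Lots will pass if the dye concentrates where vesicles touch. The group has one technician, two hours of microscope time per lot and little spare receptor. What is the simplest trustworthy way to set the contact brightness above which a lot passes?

The obvious cutoff is some excess of contact brightness over the rest of the target vesicle. That works only if nothing except receptor binding can brighten a contact.

Passivation deals with adhesion to glass, and POPC has little tendency to drive strong adhesion. The nickel anchor needs more thought. At about 760 g/mol, 1.6 µg of lipid is 1.6/760 µmol, or 2,100 pmol. The outer leaflet therefore holds about 2,100 × 0.02 × 0.5 = 21 pmol of Ni-NTA for 2 pmol of protein, leaving many sites vacant.

His-tag attachment is reversible, and no wash is described. Labeled target could therefore load onto receptor vesicles after mixing. Two touching labeled membranes would look up to twice as bright as one without any binding. Target with more than one tag, including aggregates from refolding, could also bridge to vacant nickel sites and concentrate at contacts. Either effect could pass a dead lot.

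A fixed twofold cutoff would miss bridging and might reject weak but real binding. Bare vesicles save receptor but do not test its nonspecific stickiness. The better reference is the same MHC carrying an irrelevant peptide, with matched tag, labeling and loading. Splitting one receptor batch between the two targets requires no additional receptor loading.

Set the cutoff from that irrelevant-peptide well, imaged alongside each lot at the same time after mixing. Score about 20 contacts per well, dividing background-corrected contact intensity by the sum of the two adjoining free membranes, so simple overlap gives about one. Pass a lot when its median exceeds the control's 95th percentile. As a single precaution, confirm initially that a known active lot clears this cutoff.

Active lots should separate from the control, with moderate confidence because the receptor's affinity is unstated. A pass demonstrates specific binding, but not the fraction of receptor that is active.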